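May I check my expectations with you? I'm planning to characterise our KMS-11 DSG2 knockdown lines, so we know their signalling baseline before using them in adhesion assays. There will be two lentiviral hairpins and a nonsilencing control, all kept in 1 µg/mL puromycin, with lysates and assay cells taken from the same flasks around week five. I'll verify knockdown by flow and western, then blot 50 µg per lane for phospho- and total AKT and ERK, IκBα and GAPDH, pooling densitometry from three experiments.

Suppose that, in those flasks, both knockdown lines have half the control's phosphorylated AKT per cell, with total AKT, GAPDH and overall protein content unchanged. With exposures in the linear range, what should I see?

The expected signal follows from what enters each lane. Because protein content per cell is unchanged, 50 µg represents the same number of cells for every line. Each knockdown lane therefore contains half as much phosphorylated AKT as the control, with equal total AKT and GAPDH, so neither normaliser distorts the comparison.

Five weeks of knockdown could allow compensation, making the signalling state differ from that just after DSG2 loss. This would matter if the aim were to define the immediate consequences of losing DSG2. Here the aim is the baseline of the cells entering the adhesion assays, and lysates come from those same flasks. Any adaptation is already included in the stated halving and cannot hide it.

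Phosphate loss during harvesting is another possibility, since AKT phosphorylation turns over quickly. However, proportional loss across samples preserves the ratio. Erasing the difference would require the control to lose an extra half of its signal, which is unlikely with parallel, cold lysis in phosphatase inhibitors.

Both knockdown lines should therefore show phospho-AKT bands about half as intense as the control, with unchanged total AKT and GAPDH. After background subtraction, phospho-AKT divided by total AKT or GAPDH should be near 0.5 when each experiment's control is set to 1, assuming the antibody reads the affected site. Flow and western should show reduced DSG2, while ERK and IκBα cannot be predicted from the supposition. The result would be a valid signalling baseline for the adhesion assays.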